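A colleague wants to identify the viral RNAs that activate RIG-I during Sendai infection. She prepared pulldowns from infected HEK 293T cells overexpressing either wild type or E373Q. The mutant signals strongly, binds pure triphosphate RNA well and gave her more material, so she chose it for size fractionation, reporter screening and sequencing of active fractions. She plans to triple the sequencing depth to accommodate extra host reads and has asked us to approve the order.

Use the wild-type pulldown for ligand discovery. RNA recovered with E373Q is likely to be essentially non-stimulatory, so the screen could leave you with no active fractions to sequence.

Tripling the depth assumes that the usual viral ligands are all present beneath extra host material. But hydrolysis is how RIG-I lets go of host duplexes. A mutant that cannot release them probably becomes occupied by host RNA in place of viral RNA. Binding to a pure ligand does not test this competition, and strong signaling can reflect the mutant's response to host RNA.

Before ordering, compare equal masses of unfractionated RNA in reporter cells. Subtract the background from irrelevant-protein and RNA-binding-mutant pulldowns, and use a wild-type titration to obtain relative activity per mass. Multiply this by the mutant-to-wild-type ratio of RNA yield per recovered protein. Your budget assumes a product near one, whereas a far smaller value is likely.

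The displacement explanation is indirect, so also measure viral RNA in inputs and eluates by RT-qPCR. If material is limiting, pool more wild-type pulldowns.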